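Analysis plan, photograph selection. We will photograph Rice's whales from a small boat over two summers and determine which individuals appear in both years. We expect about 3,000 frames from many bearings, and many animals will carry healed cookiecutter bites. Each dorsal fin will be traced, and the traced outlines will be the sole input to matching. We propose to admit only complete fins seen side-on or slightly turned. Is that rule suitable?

Only traced fin outlines enter this comparison, and that settles the rule. An angle cutoff can lose evidence when Rice's whales are recognized by sunken bite scars on the body, which can show clearly in oblique photographs. A tracing carries none of those scars, and an oblique view foreshortens the very shape being compared. We will therefore screen as proposed, retaining sharp photographs of complete fins at broadside or a slight angle, and trace the best one for each whale in each encounter.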